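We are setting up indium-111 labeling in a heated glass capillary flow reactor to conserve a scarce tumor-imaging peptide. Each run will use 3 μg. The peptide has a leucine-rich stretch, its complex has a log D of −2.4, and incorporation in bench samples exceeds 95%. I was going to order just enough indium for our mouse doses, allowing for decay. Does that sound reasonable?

Allow for losing over four fifths on untreated glass until you have checked. Hydrophobic stretches can stick despite a negative log D, and incorporation describes only dissolved material. Use a silanized capillary and try 3, 15 and 30 μg against an untreated control. Divide decay-corrected collected activity by loaded activity, and base your order on that fraction, since evidence for the size of the loss is sparse. Modest extra peptide need not hurt imaging, because tumor uptake can peak at intermediate molar activity. Confirm your range by biodistribution.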